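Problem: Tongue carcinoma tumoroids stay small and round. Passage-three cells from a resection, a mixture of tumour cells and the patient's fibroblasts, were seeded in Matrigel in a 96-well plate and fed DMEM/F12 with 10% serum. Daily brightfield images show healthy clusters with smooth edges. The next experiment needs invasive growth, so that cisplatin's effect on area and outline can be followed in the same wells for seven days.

Remedy: Change the medium and keep the gel as pure Matrigel at 4 mg/mL. Do not add collagen I to encourage invasion. Fibroblasts pull on its fibres and can destroy the gel in about five days, and the resulting shrinkage can pass for a cisplatin response. No safe collagen dose is known.

Grow cancer-associated fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum. Centrifuge their medium, filter it at 0.22 µm and mix it 1:1 with complete Endothelial Cell Growth Medium 2. This mixture promotes invasion while sustaining the fibroblasts.

Set 30 µL of Matrigel per well for two hours. Add another 10 µL and, before it sets, inject 5,000 cells in 5 µL into the centre. Dispersed cells grow slowly. Feed with the mixture, taking every two to three days as an untested starting schedule.

Record area and perimeter²/(4π × area), which rises from one as outlines become irregular. Evidence for this recipe is limited, so follow untreated wells from each isolate through day seven, checking for gel retraction.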